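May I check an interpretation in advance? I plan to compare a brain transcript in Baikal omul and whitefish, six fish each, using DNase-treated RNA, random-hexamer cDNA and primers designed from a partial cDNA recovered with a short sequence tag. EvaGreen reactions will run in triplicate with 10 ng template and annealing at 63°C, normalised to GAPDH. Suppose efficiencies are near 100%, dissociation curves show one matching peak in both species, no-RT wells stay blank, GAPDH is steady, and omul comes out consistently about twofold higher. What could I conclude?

I start with what each fish experiences before its brain is preserved. It is caught, perhaps struggles in a net, is lifted through changes in pressure and temperature, and waits to be dissected. Its neurons keep responding, and immediate-early or stress transcripts can double within tens of minutes while GAPDH stays steady. For that to explain the result, however, this would have to be a rapidly responding transcript, and the species would have to experience or respond to capture differently. Most transcripts change little during brief handling, and nothing described suggests unequal treatment. With comparable capture and prompt preservation, I would not favour this explanation.

Next I consider the cDNA meeting a primer at 63°C. A mismatch in whitefish could delay the first copying events, after which the products would match the primers perfectly. That could cost the one cycle needed for a twofold difference while leaving efficiency and melting curves normal. But Baikal omul and whitefish are very close relatives. At a rough divergence of a few bases per thousand, some 40 bases of primer sequence will usually be identical, and many single internal mismatches would have little effect. This is possible but unlikely, and sequencing across both primer sites would settle it cheaply.

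The blank no-RT wells, matching peaks, good efficiencies and steady reference otherwise support a real difference in template abundance.

I would conclude that this transcript is about twice as abundant, relative to GAPDH, in the sampled omul brains as in the whitefish brains. I would report capture conditions and time to preservation alongside it. The result would not tell me whether the difference is inherited or reflects habitat, age or brain cell composition, nor whether protein levels or behaviour differ.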